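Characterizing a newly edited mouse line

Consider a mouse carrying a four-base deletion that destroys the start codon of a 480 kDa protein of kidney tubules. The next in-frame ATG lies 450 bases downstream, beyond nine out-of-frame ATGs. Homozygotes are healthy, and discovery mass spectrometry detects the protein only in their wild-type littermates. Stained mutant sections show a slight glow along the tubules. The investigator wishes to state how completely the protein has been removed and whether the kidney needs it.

Stain the mutant beside wild type and an independent null that lacks the transcript. Only this comparison settles whether the glow is protein. An edit at the start codon can leave up to about 10% of normal expression, probably through downstream initiation, and using the mutant as a blank would erase that remainder by definition. Intervening out-of-frame ATGs do not guarantee silence. Neither do missing peptides, because antibodies can detect amounts that discovery mass spectrometry misses.

The full procedure has six steps.

1. Measure kidney mRNA by qRT-PCR. Normal or elevated levels leave translation possible. Ribosome association adds support but does not identify the frame.
2. Predict the shortened product and list its surviving domains and epitopes. At 0.11 kDa per codon, skipping 150 codons removes about 16.5 kDa, so this protein could still look full length on a blot.
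3. Test several antibodies, and ask whether the signal occupies the expected tubule segments and cell compartment.
4. Generate the null, preferably by deleting the gene. Verify loss of the transcript and examine the locus, since intended deletions sometimes produce rearrangements.
5. Process all three genotypes together with identical settings. Take additional, overexposed images of the tubules that are normally brightest. Signal found in the mutant but missing from the null indicates residual protein.
6. Calculate the residual fraction as (M − N)/(W − N), using mean unsaturated intensities for mutant (M), null (N) and wild type (W). If replicates cannot distinguish mutant from null, the glow can be called background.

If no null is available, subtract only independently measured background, such as that of sections without primary antibody. Report the remainder as possible residual protein and the line as having strongly reduced expression. Healthy homozygotes do not then establish that the protein is dispensable.

The 10% guide comes from just one large protein, for which downstream initiation was inferred. Other genes may leak more or not at all, and verified whole-gene deletions are exempt from this concern.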